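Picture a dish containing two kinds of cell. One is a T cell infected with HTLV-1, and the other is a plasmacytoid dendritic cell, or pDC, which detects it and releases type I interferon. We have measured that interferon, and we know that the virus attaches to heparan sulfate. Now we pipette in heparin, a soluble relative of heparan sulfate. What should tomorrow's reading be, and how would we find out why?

Most of you will say lower, because you are imagining free particles surrounded by decoys. But this virus sits in a biofilm, a matrix on the infected cell, where it is probably sheltered. And a long, charged heparin chain can hold several things at once, perhaps the matrix and a pDC. So predict higher. The evidence is modest and the bridge is an inference, which is why we test it.

First, establish that contact matters. Try infected-cell supernatant, and separate the cells with a 0.4 micrometre transwell. Use a soluble TLR7 agonist to show that the pDCs work, with and without heparin.

Second, mix about twenty thousand cells of each type across a range of heparin doses, including zero. Read interferon at 20 to 24 hours, comparing within one donor and one infected line.

Third, set up matching low-adherence wells with fluorescent infected cells. After four to five hours, harvest gently, fix, and stain the pDCs for CD123. Collect about eight thousand events by imaging flow cytometry, and inspect the pictures for real contacts.

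Fourth, divide conjugates by the sum of conjugates, single pDCs and single infected cells. Keep the input ratio fixed, or that fraction will move by itself.

Fifth, stimulate pDCs with isolated biofilm, adding heparin only after isolation, since it may loosen the matrix during extraction. A rise here means cell pairing cannot be the whole story.

Sixth, measure transmission to reporter T cells. Sensing and infection are different outcomes, and you should expect little or no change in this one.

Seventh, include the envelope's receptor-binding domain, which should lower binding, interferon and transmission, showing that inhibition is detectable.

If you find more pairs and more interferon with the same agonist response, you have a case for adhesion. Do not extend it to free virions, disrupted matrix or another virus without checking.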